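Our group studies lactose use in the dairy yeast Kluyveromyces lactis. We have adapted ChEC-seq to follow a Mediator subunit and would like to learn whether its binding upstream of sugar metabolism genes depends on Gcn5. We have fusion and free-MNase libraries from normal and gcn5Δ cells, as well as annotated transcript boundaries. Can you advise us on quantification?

Begin with westerns of both constructs and an overlay of depth-scaled controls. Removing Gcn5 may change free MNase's own production or cutting, making fusion/control ratios move while binding stays constant.

If the genotypes differ, calculate log2(U/T) per gene within each library. U covers the 500 bp preceding the transcript's start, and T covers 500 bp centered on its end, which sees the same enzyme dose. Compare your gene set between strains, keeping free-MNase scores beside it as a negative control only.

Support comes from S. cerevisiae alone, so check that your gene ends are accessible, lack Mediator, and are not selectively altered by the deletion.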